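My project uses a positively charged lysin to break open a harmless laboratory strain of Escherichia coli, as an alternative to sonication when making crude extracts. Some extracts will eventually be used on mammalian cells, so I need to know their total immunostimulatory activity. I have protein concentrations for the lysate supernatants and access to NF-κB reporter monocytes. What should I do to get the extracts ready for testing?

Your first instinct will probably be to filter-sterilize them, yet an active extract can look inert after crossing a 0.22 µm membrane. Lysin may gather the stimulatory molecules into particles that stay behind. Give the monocytes unfiltered extract, and establish sterility by culture: neutralize the lysin, plate 100 µL, and accept only batches without colonies after at least overnight growth at 37°C. Lyse more thoroughly if any appear. Whether your extracts lose activity is uncertain, so test a filtered share in neighboring wells. A drop there means the filtrate understates your total.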